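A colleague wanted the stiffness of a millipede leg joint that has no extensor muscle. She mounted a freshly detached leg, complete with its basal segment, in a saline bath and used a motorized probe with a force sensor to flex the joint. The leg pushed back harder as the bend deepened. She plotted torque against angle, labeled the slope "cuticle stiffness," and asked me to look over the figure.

That slope may include trapped fluid. A narrow coxa, the basal segment, can retain hemolymph after detachment, so the probe itself generates pressure that pushes back like a spring.

Repeat the same bends with the coxa removed. An abrupt fall in torque points to pressure within the leg. Then cut both segments adjoining the joint at mid-length, and mount it with the ends open and free of glue. Restoring torque that persists supports elasticity. Evidence for fluid retention is limited, and cuts damage tissue, so confirm by measuring torque across angles at controlled pressures.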